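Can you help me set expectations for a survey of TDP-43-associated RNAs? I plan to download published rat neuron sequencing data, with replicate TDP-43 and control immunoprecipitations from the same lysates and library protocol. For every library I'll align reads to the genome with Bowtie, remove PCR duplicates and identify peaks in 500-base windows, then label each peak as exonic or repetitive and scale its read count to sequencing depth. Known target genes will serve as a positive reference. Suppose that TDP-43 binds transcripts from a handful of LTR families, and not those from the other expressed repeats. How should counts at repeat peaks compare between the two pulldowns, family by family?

The handful of bound LTR families should have clearly higher scaled counts in the TDP-43 pulldown, consistently across replicates, as should your known target genes. The other expressed repeat families should be about equal in the two pulldowns, or somewhat lower with TDP-43.

Bound transcripts are selectively recovered, whereas unbound ones enter both samples as background. Because the lysates and library protocol are shared, a highly expressed but unbound family can give large counts in both without being enriched. Scaling to depth makes counts proportions, so true targets taking a larger share of the TDP-43 library can push background ratios below one.

The main thing to consider with repeats is reads that match several copies. By default, Bowtie reports one valid location for such a read, and that will nearly always lie in the same family or a close relative. Both pulldowns are treated alike, so this uncertainty about the exact copy should not change the family pattern. Sum counts by family over a common set of peaks, and expect the bound LTRs to stand out.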